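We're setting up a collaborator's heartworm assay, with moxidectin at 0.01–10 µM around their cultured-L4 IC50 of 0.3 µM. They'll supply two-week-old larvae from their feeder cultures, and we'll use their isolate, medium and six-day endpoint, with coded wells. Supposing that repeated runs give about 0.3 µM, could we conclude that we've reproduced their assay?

Most people would worry about scorers seeing what they expect, but your wells are coded.

You are also borrowing a dose range from artificially reared animals, which are often unusually easy to harm. That misleads when the number is applied to animals that developed in a host. Mouse-reared L4 need roughly 50–65 µM moxidectin for the same effect, probably because they escape the stunting of culture, and require a series reaching two to three logs above the cultured IC50.

Your larvae, though, come from the very cultures that the reference describes, at the same age. Centring on 0.3 µM is right. Run 0.01–10 µM with your normal vehicle control, and take repeated agreement as reproducing their assay.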